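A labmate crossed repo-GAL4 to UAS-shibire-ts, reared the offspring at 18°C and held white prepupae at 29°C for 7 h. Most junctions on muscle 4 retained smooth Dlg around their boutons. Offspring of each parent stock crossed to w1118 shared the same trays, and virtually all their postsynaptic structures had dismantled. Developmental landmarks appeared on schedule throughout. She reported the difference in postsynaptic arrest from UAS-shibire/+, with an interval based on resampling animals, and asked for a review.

Most people would start by subtracting the UAS-only arrest rate from the experimental rate, and here that is right. The subtraction misleads when the driver stock blocks dismantling on its own. Some repo-GAL4 stocks can hold back half or more of junctions at this age and temperature, and a UAS-only control gives no warning of it.

Her cross of the driver parent to w1118 settles that question. Those pupae carried repo-GAL4 without shibire, experienced the same conditions and dismantled normally. With both controls near zero, either gives essentially the same answer. She has no reason to backcross the stock or deduct a baseline borrowed from elsewhere.

Her estimate should go forward as calculated. Resampling animals allows for junctions that share a pupa, and the normal landmarks argue against a general slowing of development. She can write that expressing shibire with this glial driver impairs postsynaptic dismantling, and proceed to the usual confirmation with a second driver. The difference measures added arrest, leaving open how much of the work glia perform and whether they engulf anything.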